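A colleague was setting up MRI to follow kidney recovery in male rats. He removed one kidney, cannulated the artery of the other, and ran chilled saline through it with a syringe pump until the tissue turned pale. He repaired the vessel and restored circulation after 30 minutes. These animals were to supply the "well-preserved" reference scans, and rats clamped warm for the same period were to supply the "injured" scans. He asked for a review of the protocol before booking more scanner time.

The telling detail is that the pump held saline while the ischemia lasted only 30 minutes. Warm clamping for that long is mild, with creatinine falling by day 3 and necrosis largely gone by day 5. Cold saline can produce a higher peak and damage that is still present on day 5. His reference scans may therefore show the sicker kidneys, however clean they looked at surgery.

I recommend these revisions.

1. Load the pump with histidine-tryptophan-ketoglutarate (HTK) solution at 4 °C for the preserved group. This is the most important change. Saline harms about as much at 15 °C as at 4 °C, while HTK harms less, particularly at the colder setting.
2. Take normal reference images from shams. Retain the clamp-only group, and add arteriotomy and repair without flushing, because that operation may itself cause injury.
3. Test both fluids at both temperatures, holding surgery and ischemia time constant.
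4. Run a pilot to estimate d, the day 1 creatinine difference between saline and clamping alone, and s, the standard deviation. Allow about 16(s/d)² + 1 rats per group, plus losses, for 80% power at a two-sided α of 0.05.
5. Pair the scans with creatinine and urea at baseline and on days 1, 3 and 5. Score necrosis in separate animals on those postoperative days, expecting the clearest separation on days 3–5.
6. If he blots for the membrane-cytoskeleton linker ezrin, he should normalize to protein disulfide isomerase and compare with the removed kidney. Cold may disturb actin and tubulin.
7. Confirm that shams remain normal and clamp-only rats are improving by day 3 before interpreting any images.

The evidence is narrow, other laboratories have had mixed findings, and HTK is not proven better than leaving the kidney unflushed. He should let his own blood tests and histology decide which scans count as well preserved.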